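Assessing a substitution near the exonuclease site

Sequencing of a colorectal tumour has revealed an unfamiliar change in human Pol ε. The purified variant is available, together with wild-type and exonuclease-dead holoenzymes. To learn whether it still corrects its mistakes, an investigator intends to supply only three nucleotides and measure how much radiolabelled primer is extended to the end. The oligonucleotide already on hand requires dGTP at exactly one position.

Replace that template with one whose unique base is A, G or T, and drop the complementary dNTP. The existing oligonucleotide tests C, where intact Pol ε readily misinserts A and rivals the exonuclease-dead form, making a defective variant appear normal. Provide the three remaining nucleotides at 200 µM, as low concentrations also obscure the difference, and keep DNA several hundred times above enzyme to limit rebinding. At matched activity, compare full-length product as a percentage of full-length plus stalled product. This behaviour is not consistently reported, so establish first that the chosen template distinguishes the controls.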